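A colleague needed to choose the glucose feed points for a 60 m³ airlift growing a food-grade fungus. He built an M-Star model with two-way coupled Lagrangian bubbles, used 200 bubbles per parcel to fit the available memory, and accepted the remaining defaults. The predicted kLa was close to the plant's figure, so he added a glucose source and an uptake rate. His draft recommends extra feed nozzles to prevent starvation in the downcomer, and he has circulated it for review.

The nozzle recommendation depends on travel time around the loop, which this model may greatly overestimate. A parcel of N bubbles applies N^n times the force of one, with n being the third-law coupling exponent. Under the 0.5 default that M-Star has used, 200 bubbles act like 14. Circulation could be less than half that given by individual tracking, allowing too much time for glucose depletion. Agreement on kLa offers little protection, since a slow loop holds gas longer and gains interfacial area.

The following work should precede any piping changes.

1. Look up n and try 1, which transmits the whole force. This matters most. Merely cutting N to 10 at the default would still sacrifice about a third of the velocity.

2. Take the lowest N that memory allows. Larger parcels save progressively less time and bias kLa more.

3. Build a reduced vessel in which N = 1 is affordable, and compare the parcel model with it on time-averaged velocity, holdup and kLa, each in its own right.

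4. Inspect the full-size run for surface instability and local gas fractions exceeding one. Full coupling can overload single cells at this scale. If it does, try 0.9, remembering that the transmitted fraction, N^(n−1), is then only about 60%.

5. If n remains below 1, run several parcel sizes at that exponent and fit mean velocity to U = U₁N^β. U₁ estimates the individually tracked velocity, but only roughly, as industrial fits can be poorly constrained.

6. Test the chosen N and n together against plant circulation and holdup. A lower exponent may mimic real swarm effects, but the evidence is thin, and one matching mixing time would not validate local flow.

Then repeat the glucose calculation and see whether the starved region remains.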